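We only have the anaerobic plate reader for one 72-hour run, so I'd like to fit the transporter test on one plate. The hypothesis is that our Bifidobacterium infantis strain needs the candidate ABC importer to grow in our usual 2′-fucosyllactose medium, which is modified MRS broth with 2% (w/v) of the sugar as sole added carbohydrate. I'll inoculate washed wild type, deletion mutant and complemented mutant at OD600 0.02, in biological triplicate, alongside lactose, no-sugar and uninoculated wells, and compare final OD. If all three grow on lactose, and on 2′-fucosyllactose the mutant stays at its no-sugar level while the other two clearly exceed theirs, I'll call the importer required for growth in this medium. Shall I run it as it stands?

Let's see, three strains in three media in triplicate is 27 wells plus blanks, so space is fine. A sugar test like this is simplest when nothing else supports growth, and that isn't quite true of MRS, with its yeast extract and peptone. But you're comparing each strain with its own no-sugar level, and washing deals with carryover, so that background is accounted for.

What about the sugar itself? At 2%, a few percent of lactose impurity would supply several hundred milligrams per litre, which could give visible growth without the importer. A second transporter could let the mutant grow too. But which way would those push you? Both would lift the mutant above its no-sugar level, so you wouldn't make the call. Neither could produce the pattern you've said you need.

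Could the mutant fail for the wrong reason, then? If it were generally sick, or couldn't ferment the lactose core, it should fail on lactose as well. If a polar effect or a stray mutation were responsible, putting the importer back shouldn't rescue it. And if the 2′-fucosyllactose medium were bad, the other two wouldn't grow.

That leaves final OD. It can hide differences in rate, but you're asking about growth versus none. For the mutant to grow and then lyse right back to baseline in every replicate, while staying turbid on lactose, would be a stretch, and evaporation wouldn't erase a grown culture either. Might it grow at another concentration or in another broth? Possibly, but you're only claiming a requirement in this medium, and 72 hours is a generous window for that.

So if you get that pattern, it means what you want it to mean. Yes, run it as it stands.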